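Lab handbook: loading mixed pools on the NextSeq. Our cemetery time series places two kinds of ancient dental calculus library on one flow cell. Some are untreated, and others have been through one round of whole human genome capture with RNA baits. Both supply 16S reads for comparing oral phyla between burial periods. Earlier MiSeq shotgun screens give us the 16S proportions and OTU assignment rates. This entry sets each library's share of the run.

1. Give captured libraries about twice the reads of untreated ones. Equal shares fall short because capture can halve the fraction of apparent 16S reads assigned to OTUs.
2. Forecast assigned reads as N × p × r, where N is the captured 16S count, p is the shotgun assignment rate, and r is the captured rate divided by the shotgun rate. Begin with r = 0.5.
3. Keep that allowance even if the 16S proportion holds, human content stays below 1%, and human fragments lengthen. The loss can accompany all three.
4. Measure r on several libraries before and after capture, using one pipeline, because the default rests on limited evidence from one protocol.
5. Examine duplication before topping up, since capture can raise it steeply. If assignment drops, search rejected reads for host matches, low complexity, and chimeras, as the cause is unknown.
6. Rarefy on assigned counts and compare pairs at equal depth. Phylum proportions should remain similar. Finer ranks, diversity, and function need their own validation before you merge the datasets.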